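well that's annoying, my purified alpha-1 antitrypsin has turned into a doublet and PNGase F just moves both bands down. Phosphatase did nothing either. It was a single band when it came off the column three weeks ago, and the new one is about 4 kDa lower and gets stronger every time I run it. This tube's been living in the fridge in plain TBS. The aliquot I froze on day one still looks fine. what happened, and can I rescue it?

It has almost certainly been clipped in its reactive centre loop. That exposed loop is an easy target for trace proteases, either co-purified or from microbes growing in the TBS, and cutting it releases a C-terminal piece of about 4 kDa on an SDS gel. That fits the growing lower band and the intact frozen aliquot.

You can't rescue the cleaved fraction, because it snaps irreversibly into a very stable, inactive form. The fragment stays attached under native conditions, so size exclusion won't separate it from intact protein either. I'd retire that tube and use the frozen stock.

To confirm, incubate both stocks with roughly equimolar neutrophil elastase or trypsin for about 15 minutes and run a gel. Intact protein forms a higher, SDS-stable complex, while your lower band won't. Intact mass analysis can locate the cut if you need it.

Thaw the good stock once on ice, split it into single-use aliquots, snap freeze and store at minus 80 °C. It may contain the same protease, so don't leave it in the fridge. For the next prep, sterile filter, add 1 mM EDTA if your assay allows, and freeze the same day. Use 0.02% azide for short fridge storage. If sterile material still gets clipped, add an ion exchange polishing step.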